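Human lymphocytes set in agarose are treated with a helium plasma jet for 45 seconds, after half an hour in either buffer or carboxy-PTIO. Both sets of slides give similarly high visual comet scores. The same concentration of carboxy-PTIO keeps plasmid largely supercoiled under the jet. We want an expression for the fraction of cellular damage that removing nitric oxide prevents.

Each score contains damage from incubation plus damage from exposure. Below the assay's ceiling, suppose these add. With vehicle, V = V₀ + D, where V₀ is the unexposed score and D is the plasma's contribution. A scavenger preventing a fraction p gives S = S₀ + (1 − p)D. Eliminating D yields

p = 1 − (S − S₀)/(V − V₀).

Comparing S directly with V assumes that S₀ equals V₀. Plasmid cannot justify this, having no metabolism, membranes or nucleases. In lymphocytes, carboxy-PTIO itself can push S₀ to around 60%, where the score stays after plasma. S can therefore equal V whether or not nitric oxide matters.

The formula also fails in that case, because S = S₀ gives p = 1, crediting a harmful reagent with perfect protection. It requires low, similar baselines.

So measure S₀ first, on identically embedded and incubated cells. You cannot borrow its value, since evidence is mixed and the compound seems benign or protective in some other cells and assays. If S₀ is high, find a harmless condition that still protects plasmid, change scavenger, or leave p undetermined.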